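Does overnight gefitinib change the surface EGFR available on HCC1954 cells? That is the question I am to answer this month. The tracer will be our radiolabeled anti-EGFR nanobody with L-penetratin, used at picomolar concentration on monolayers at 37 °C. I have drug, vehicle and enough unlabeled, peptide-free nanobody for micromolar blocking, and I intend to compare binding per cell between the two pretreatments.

Comparing total minus blocked counts between arms would only tell me whether blockable binding changes. Under these very conditions, peptide-free nanobody blocks some of this tracer's binding on nominally receptor-negative HEK293 cells. I therefore can't equate the difference with available EGFR or treat it as a lower limit.

I need verified receptor-free cells, and a knockout of my own line is the best choice. To keep conditions matched, both lines will get drug or vehicle, followed by tracer with or without blocker. That makes eight conditions, each in replicate.

Within each pretreatment, I'll calculate the reduction caused by blocker on each line. A reduction on the knockout beyond replicate scatter means I have blockable signal that doesn't need EGFR. My first attempt at handling it will be parent reduction minus knockout reduction, separately for drug and vehicle. Because that adjustment is unvalidated and relies on the lines sharing the same displaceable background, I'll report the adjusted drug effect as an estimate alongside the unadjusted one.

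I'm going ahead with all eight conditions in one run.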